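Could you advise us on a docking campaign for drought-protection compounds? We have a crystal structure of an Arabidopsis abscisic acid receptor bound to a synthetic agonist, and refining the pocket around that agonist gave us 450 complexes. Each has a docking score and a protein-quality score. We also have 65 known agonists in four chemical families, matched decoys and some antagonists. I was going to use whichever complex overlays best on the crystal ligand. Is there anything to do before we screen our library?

A screen sees only the empty pocket, so the pose that shaped it does not reliably predict its performance. A flipped agonist can leave a cavity that suits other families, while a close overlay can screen worse than the crystal. Test a varied set before committing.

1. Normalize both scores so that they run in the same direction, add them with equal weights, and retain about 25 complexes. Apply no RMSD limit or contact requirement.

2. Make interaction fingerprints for these and the crystal. Give each pocket residue bits for hydrophobic, aromatic, ionic, and strong and weak hydrogen-bond contacts, separating charge signs and donors from acceptors.

3. Cluster hierarchically on Jaccard distance, 1 − (shared contacts / contacts in either complex). Cut at 0.6, then adjust from the dendrogram to get a handful of groups.

4. Advance the top scorer from every group, even a lone complex with a reversed ligand. This matters most, because your overlay would discard it untested. Try all members of small groups if you can.

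5. Reserve some agonists. Dock the rest, the decoys and the antagonists into each chosen pocket and the crystal, keeping the best of three runs.

6. Plot true-positive rate against the square root of false-positive rate, take the area A, and report 100 × (A − 1/3)/(2/3). Zero is random. Do this for agonists against decoys, then against antagonists.

7. At 1%, 5% and 10%, divide the fraction of each family recovered by the fraction of the library selected. Refinement favors its own ligand's family, so see whether one family supplies the whole gain.

Choose pockets that cover the chemistry you want and confirm them on the reserved agonists, keeping the crystal if it wins. Support for this approach is limited and comes from GPCRs, so that confirmation is your evidence that it works for a plant receptor.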